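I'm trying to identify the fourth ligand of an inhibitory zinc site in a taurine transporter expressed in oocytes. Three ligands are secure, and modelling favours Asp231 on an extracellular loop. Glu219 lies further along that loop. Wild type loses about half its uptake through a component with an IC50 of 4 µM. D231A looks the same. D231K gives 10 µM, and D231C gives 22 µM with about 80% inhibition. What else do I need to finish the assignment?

Lysine and cysteine substitutions can change zinc inhibition even where the native residue probably never contacts the metal. Lysine can exert its effect over a distance, while cysteine can offer zinc a new bond. Your shifts therefore don't establish coordination, especially as IC50 is not a binding constant. D231A is the more telling result, and it puts the model in doubt.

1. Reopen the search. Locate Asp231, Glu219 and other candidates in each modelled conformation, noting the domain and solvent exposure of each.

2. Make E219A and alanine mutants of the other plausible residues. Follow any silent one with lysine to probe repulsion and cysteine to probe geometry. Add D231E to probe length. Be wary of histidine, whose bulk may keep the protein off the surface. Verify surface expression and uptake before interpreting any curve.

3. Cover submicromolar to millimolar zinc. In parallel, run wild type and a mutant missing an essential ligand to expose the weak background inhibition.

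4. Fit one component, then two:

   v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

   The left side is activity divided by the zinc-free control. K1 and K2 are the high- and low-affinity IC50s, and f is the share inhibited through the high-affinity site. Give both K1 and f, since D231C loses potency while gaining depth. A single-component curve could reflect either site loss or full inhibition through the site, so compare it with the background mutant.

5. Seek a zinc-bound structure and measure how far both carboxylates lie from the metal. Trust that above the loop model, allowing for the state captured. If you simulate, begin with no enforced zinc bonds, and don't treat a stable pose as proof.

For now, write that the Asp231 side chain is dispensable for inhibition and its predicted contact is uncertain. Other groups' findings are mixed, and a site can sometimes manage without one ligand, so test this reading against the new mutants and structural evidence.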